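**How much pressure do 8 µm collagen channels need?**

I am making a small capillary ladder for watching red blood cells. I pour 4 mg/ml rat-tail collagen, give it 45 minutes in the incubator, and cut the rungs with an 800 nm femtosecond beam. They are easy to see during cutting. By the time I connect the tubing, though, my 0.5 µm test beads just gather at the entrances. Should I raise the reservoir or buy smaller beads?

Change your timing first: keep the gelled collagen under buffer for around 24 hours, then cut. Your rungs have probably closed. What you saw were laser-made bubbles, and 45-minute-old collagen does not stay open after they collapse, so bead size and pressure are unlikely to be the problem. A day's rest should give perfusable rungs with your recipe. Let the gas vanish, allowing up to two hours, then inspect by confocal reflectance and retry the same beads. The evidence is only qualitative, so test several resting times before trimming the wait.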